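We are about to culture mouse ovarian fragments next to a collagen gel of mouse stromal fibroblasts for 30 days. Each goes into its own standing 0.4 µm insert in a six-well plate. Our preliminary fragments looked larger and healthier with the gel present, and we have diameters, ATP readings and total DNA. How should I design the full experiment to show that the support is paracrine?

Give the fibroblasts a stable fluorescent label, and look for it in the ovarian fragments before interpreting growth. Separate inserts do not guarantee separation for a month. Fibroblasts can arrive next door by around week three and embed specimens in cells and matrix, adding size and DNA while leaving them viable. This rests on sparse evidence, and other groups' results are mixed, so find out whether your plates are affected. The plan below is reasoned but has not been validated.

1. Use a genetically encoded reporter, since dyes dilute. Neither morphology nor collagen I will distinguish newcomers from ovarian stroma.

2. Set up fragments beside cell-free gels, and labeled gels beside empty inserts. Any cells in an empty insert establish crossover. Finding none does not clear the experimental wells, as ovarian tissue might attract them.

3. Every week, scan the fragments, insert walls and plastic between them. Record when improvement begins and when labeled cells first appear. If the membrane obscures your view, fix spare wells near days 14 and 21.

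4. On day 30, take images before lifting or washing anything. Apply a nuclear stain to the well floor and both sides of the membranes.

5. Section fragments with their surface layers intact and search for the reporter. Compare them with labeled gel and fragments never exposed to it. Spend most of your effort here, because this tells you whose cells you measured.

6. State what fraction of wells had crossover, and present the effect with and without those wells. If needed, try hanging inserts or fresh plates at every medium change, then verify again.

7. Treat additional fragments with filtered conditioned medium. Reproducing the benefit supports your paracrine explanation, although failure could mean unstable factors or a need for reciprocal signals.

If you cannot verify separation, describe any improvement as a co-culture effect with contact not excluded.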